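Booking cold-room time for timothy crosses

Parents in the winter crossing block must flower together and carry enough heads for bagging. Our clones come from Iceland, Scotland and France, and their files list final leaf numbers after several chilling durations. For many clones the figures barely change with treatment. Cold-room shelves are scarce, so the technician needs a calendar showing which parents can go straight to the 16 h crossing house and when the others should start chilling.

1. Exempt no parent on leaf counts. Timothy with unchanging counts may still head weeks late, or never, without cold.
2. Test vegetative divisions after 0, 2, 10, 12 and 15 weeks at 4–6 °C in short days. Transfer them together, with northern and southern checks, so that conditions are comparable.
3. Grow them at 15–20 °C and 16 h. Flowering at 20 h is no assurance, because such days can replace cold that northern clones would need in our crossing house.
4. Log heading dates and failures for about 100 days, since these set the calendar.
5. Calculate generative percentages for main and side tillers separately, because side tillers need longer chilling. Dissect doubtful tips, as jointed stems can remain vegetative.
6. Book the duration beyond which heading date and both percentages stop improving. Skip cold only where unchilled plants head equally promptly and fully.
7. Set the chilling start to the target heading date minus warm days to heading minus chilling days. Repeat the test before relying on it, because runs can differ considerably.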